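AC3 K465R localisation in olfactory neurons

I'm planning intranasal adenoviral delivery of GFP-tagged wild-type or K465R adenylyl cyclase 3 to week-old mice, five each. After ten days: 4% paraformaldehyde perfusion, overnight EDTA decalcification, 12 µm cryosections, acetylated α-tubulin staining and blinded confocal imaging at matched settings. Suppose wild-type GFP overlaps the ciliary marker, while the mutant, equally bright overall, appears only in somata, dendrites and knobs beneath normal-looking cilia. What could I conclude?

Let's draw the route from soma to dendrite to knob to cilium. Wild-type protein completes it, while the mutant is seen everywhere except the last compartment. We need to ask whether anything besides a localisation defect could give that picture.

Could processing have erased the ciliary signal? Olfactory cilia are delicate, and fixation, decalcification and sectioning can damage them or dim GFP. But the wild-type fusion has the same fluorophore and survives the same treatment, and the cilia above the mutant cells look intact. We would need processing to remove almost all ciliary signal selectively from a protein differing by one conservative substitution, while sparing it in the adjacent knob. That is unlikely for a fixed, multipass membrane protein. Equal overall brightness also argues against poor expression.

Could the transduced neurons have lost their own cilia, with untransduced neighbours supplying the normal-looking layer? Acetylated tubulin labels both, so this is possible, but it would require the mutant to abolish cilia dominantly in cells that still have endogenous AC3. Nothing here points that way, and following cilia from individual GFP-positive knobs would address it.

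Then we should consider how far the mechanism can be pushed. Arginine preserves the charge but removes a site for SUMO, ubiquitin or acetyl attachment, and could subtly alter folding or binding. Reaching the knob argues against the protein simply being trapped in the soma, although it does not prove delivery to the surface. These possibilities affect why the mutant is missing, without undermining the observation.

We can conclude that K465R prevents detectable ciliary accumulation of GFP-tagged AC3 in olfactory neurons in vivo, while allowing expression and distribution as far as the knob. Lysine 465 is therefore needed for normal ciliary entry or retention. That is consistent with a role for SUMOylation, but attributing it to SUMO specifically would need separate evidence.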